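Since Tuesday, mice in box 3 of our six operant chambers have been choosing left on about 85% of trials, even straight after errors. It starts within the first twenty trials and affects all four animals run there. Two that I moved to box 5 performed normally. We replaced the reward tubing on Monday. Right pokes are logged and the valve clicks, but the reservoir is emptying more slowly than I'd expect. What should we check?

The right port is almost certainly delivering little or no reward since the tubing change, and the mice are sensibly avoiding it. A click only tells you that the solenoid is being driven.

The quickest test is to trigger each valve 100 times at its usual duration, collect the liquid at the spout and weigh it (1 mg is about 1 µl). Compare left, right and box 5. If the right is low, check these in order:

1. Air trapped in the new line is likeliest, because bubbles can stall gravity flow or absorb short pulses. Hold the valve open and flush with a syringe, tapping the tubing until it runs clear.
2. The tubing may be kinked, squashed or badly seated in a pinch valve. Reroute or reseat it, and check that its bore, stiffness and length match the left line.
3. A fitting may be loose, or the outlet displaced so that the drop is out of reach. Look for wet patches and watch where the drop forms.
4. Debris dislodged on Monday may be blocking the valve or spout. Disconnect sections in turn to find where flow stops, then flush with warm water or fit a spare.

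If both sides are low, check the reservoir's height and air vent. If volumes are normal, run a session by hand to confirm that each correct poke delivers to its own port, then replace the right line with rinsed tubing of the old type in case of an off taste.

Recalibrate until the sides match within about 10%. Give the four mice a few free rewards on the right and expect recovery within a few sessions, adding forced right trials if the bias lingers. Meanwhile, run them in other boxes, check their weights and top up any missed ration. Exclude box 3 data from Tuesday until the repair, and make the weighing test routine after any plumbing change.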